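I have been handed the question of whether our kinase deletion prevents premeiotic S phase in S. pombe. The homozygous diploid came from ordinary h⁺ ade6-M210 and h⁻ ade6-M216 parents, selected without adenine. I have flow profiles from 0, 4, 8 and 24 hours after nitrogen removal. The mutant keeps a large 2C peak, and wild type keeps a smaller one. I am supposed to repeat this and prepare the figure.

First I must rebuild both diploids from prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch mating type. Adenine selection maintains diploidy but leaves mat1 unstable. Cells expressing one mating type should stay at 2C, imitating the very block I am testing, while mating inflates higher peaks.

I'll link natMX to one mat1 allele and hphMX to the other, deleting the kinase in both parents with a third marker. After a day on malt extract, I'll streak onto yeast extract with both antibiotics.

Fresh colonies go into minimal sporulation liquid with nitrogen and no amino acids, at OD600 0.025. At 0.3–0.5, I'll wash three times without nitrogen and resuspend at 0.5.

I need mei3Δ for 2C arrest, mei4Δ for replication without spores, a gate against clumps, and microscopy because 4C doesn't prove meiosis.

Switching is only the likely culprit, since I'm changing the selection too. I'll therefore include map3 and mam1 promoter reporters and check that starved cells activate both, and that wild type sporulates within 24 hours without mating.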